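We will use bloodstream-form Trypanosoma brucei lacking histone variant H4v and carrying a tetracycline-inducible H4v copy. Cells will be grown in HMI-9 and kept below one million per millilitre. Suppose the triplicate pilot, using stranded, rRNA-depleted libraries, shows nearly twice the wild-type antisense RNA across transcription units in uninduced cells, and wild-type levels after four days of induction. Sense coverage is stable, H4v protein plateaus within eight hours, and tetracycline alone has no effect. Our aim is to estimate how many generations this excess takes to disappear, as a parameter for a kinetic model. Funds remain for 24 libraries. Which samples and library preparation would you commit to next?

Your pilot gives the two ends of the curve and nothing between them. Bloodstream forms double roughly every six to seven hours, so four days is about fourteen generations. If the excess halved at each division, a twofold level would fall to 1.5, then 1.25, then about 1.1, becoming hard to distinguish from wild type within a day or so. Daily sampling could therefore miss nearly the whole decline.

Could something else be setting the pace? Tetracycline alone does nothing, and stable sense coverage argues against a broad transcriptional disturbance. Keeping the cultures dilute should prevent crowding from slowing growth. H4v takes up to eight hours to plateau, which is about one generation, so the model needs to allow for a lag. Protein abundance does not prove incorporation into chromatin, but that delay is part of the recovery you want to measure.

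Old antisense RNA must also decay. Such transcripts are probably short-lived compared with a cell cycle, and your parameter is the disappearance of the excess, so metabolic labeling would add noise to answer a different question. You simply should not call the fitted rate a histone deposition rate.

Now consider the libraries. Poly(A) selection might save reads, but antisense transcripts need not be efficiently polyadenylated, so it could confuse processing with abundance. Your existing preparation already detects both the excess and its rescue, leaving no good reason to change it. With an effect of only twofold, I would also keep triplicates, placing most time points early and a couple late in case recovery is slow.

Commit to stranded, rRNA-depleted libraries from three independent inductions sampled at 0, 6, 12, 18, 24, 48 and 96 hours, plus three parallel wild-type cultures, making 24. Fit the antisense-to-sense ratio above wild type, and report the lag and half-time in generations. Count cells at every harvest and dilution so that generations are measured, and prepare each replicate series together so that batch cannot mimic time. I am confident in the library choice and fairly confident that this spacing will capture the decline.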